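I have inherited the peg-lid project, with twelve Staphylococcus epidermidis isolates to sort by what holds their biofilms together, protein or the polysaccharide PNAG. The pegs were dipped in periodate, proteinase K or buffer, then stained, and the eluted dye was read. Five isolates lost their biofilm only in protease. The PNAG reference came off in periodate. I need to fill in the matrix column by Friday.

A biofilm can need PNAG and still survive periodate, which probably opens sugar rings without severing the polymer. Neither my reference nor the protease result excludes that, since one matrix can require both components.

I will dip fresh pegs in PNAG-cleaving dispersin B (20 µg/ml, 30 minutes, 30°C) and compare them with buffer-dipped pegs. Any of the five losing stain beyond replicate variation gets entered as mixed. Resistance varies between labs, and some see none, so I will repeat periodate alongside to check ours. Until then, their PNAG entries read "undetermined".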